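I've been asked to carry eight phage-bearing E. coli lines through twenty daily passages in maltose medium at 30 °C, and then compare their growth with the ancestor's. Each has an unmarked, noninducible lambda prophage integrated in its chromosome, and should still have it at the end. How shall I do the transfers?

I'll be relying on inheritance to preserve something that the medium doesn't select. That can fail when an element exists as separate copies, which a daughter cell may miss. It is probably why M13 can disappear from most passaged populations, even when it speeds growth and its receptor plasmid is selected. With M13 I would add about 1% uninfected ancestor daily and assay filtrates, since fast growth can continue after loss.

My phage, however, is part of the chromosome. It is copied and partitioned with the host's own genes, so it needs no new infections to persist. Ordinary transfers will do. I'll move 2 µl of each culture into 198 µl of fresh medium daily, and measure growth after passage twenty.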